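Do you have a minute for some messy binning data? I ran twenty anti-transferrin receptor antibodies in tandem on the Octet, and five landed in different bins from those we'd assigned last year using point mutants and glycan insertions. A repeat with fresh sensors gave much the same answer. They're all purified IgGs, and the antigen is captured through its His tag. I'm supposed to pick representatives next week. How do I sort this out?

My best bet is that both datasets are largely right. Mutants locate residues that matter for binding, whereas binning asks whether two bulky IgGs fit at once, so antibodies with different footprints can compete. Your repeat argues against noise, but leaves a few systematic problems to check in the traces you already have.

Start with self-blocking and order dependence. If the first antibody fails to saturate or dissociates quickly, the second binds and true competitors look independent. Load it at 200 to 300 nM until it plateaus, and keep it at that concentration in the second antibody's well. Blocking in both orders, with clean self-blocks, is probably real.

Next, look at the surface. Transferrin receptor is a dimer, and dense loading encourages bridging and crowding, so reduce it to about 0.3 to 0.5 nm. If the antigen-only baseline falls, His capture is leaking, and biotinylated receptor on streptavidin sensors should fix it. Include an unloaded sensor to catch sticky IgGs.

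Then revisit last year's calls. A mutant that also weakened unrelated antibodies may have been misfolded, and an inserted glycan can block well beyond its attachment site. If one antibody fits a completely different bin perfectly, check its tube and lot.

This week, rerun just the five against one reliable member of each old and new bin, in both orders, with those changes. That should take a day or two. If pairs remain ambiguous, preincubate receptor with a tenfold or greater excess of one antibody and test binding to the other on the sensor. Avoid a classical sandwich, because the dimer offers a second copy of each epitope. Fabs can later show whether IgG bulk explains the competition.

You can pick on schedule regardless. Choose from the fifteen concordant antibodies, then add any of the five with a distinct, reproducible blocking profile. Trust competition for choosing pairs that bind together, and well-controlled mutants for saying where they bind.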